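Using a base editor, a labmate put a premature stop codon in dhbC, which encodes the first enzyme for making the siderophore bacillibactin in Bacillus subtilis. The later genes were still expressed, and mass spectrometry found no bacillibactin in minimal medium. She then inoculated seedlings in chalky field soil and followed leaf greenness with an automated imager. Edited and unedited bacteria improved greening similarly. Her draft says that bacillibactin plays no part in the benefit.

The edit shows only that dhbC is dispensable. Soil neighbors may release the intermediate 2,3-dihydroxybenzoate, which the remaining enzymes could turn into bacillibactin. She should delete the downstream gene dhbF in frame in the same parent and image plants given each of the three strains in that soil. She should also culture each strain with and without a noninhibitory dose of the intermediate and measure bacillibactin. If only losing dhbF reduces greening, and feeding restores production in the dhbC mutant but not the dhbF mutant, bacillibactin made from borrowed precursor probably contributes.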